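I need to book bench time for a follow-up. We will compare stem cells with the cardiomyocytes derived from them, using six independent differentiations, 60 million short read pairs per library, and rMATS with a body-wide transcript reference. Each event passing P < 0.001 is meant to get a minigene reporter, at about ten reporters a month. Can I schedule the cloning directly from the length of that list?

Most people would ask about replication first, but six independent differentiations is a sound design.

I would look at where the list's entries originate: in a reference describing many things besides your sample. Whenever a program tests such ready-made possibilities, a convincing change can be attached to something absent, probably because it overlaps something present that really is changing.

Differentiation will shift many genuine junctions, and isoforms from other organs share some of them. Your list is therefore likely to overstate the work, and you could spend weeks modelling a splicing choice that these cells never make.

Unexpressed isoforms give rMATS additional templates, and the same reads then yield more significant events, both genuine and fictitious. A stringent P value leaves some fictitious ones standing, in a proportion you'll have to estimate yourself. So put a verification stage before the cloning. Rerun the same alignments with only the isoforms supported in either cell type, and flag calls that disappear, without automatically dropping them. For every candidate, seek a real transcript matching each path, or at least split reads over every defining junction with both cell types pooled. As those checks aren't a proven filter, allow time for RT-PCR, and book cloning for the events whose two paths are confirmed.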